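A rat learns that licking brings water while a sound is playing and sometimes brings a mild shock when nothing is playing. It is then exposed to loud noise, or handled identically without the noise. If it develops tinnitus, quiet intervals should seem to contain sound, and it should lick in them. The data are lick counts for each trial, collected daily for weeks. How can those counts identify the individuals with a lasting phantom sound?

Silent licking depends on both what the rat hears and what it expects a lick to cost. A rise over baseline points to perception only if that cost stays fixed. Removing shock lowers the cost, so even shams become positive. Heavy punishment, however, could teach rats to treat tinnitus as silence. It follows that punishment must be limited and identical before and after exposure, in every group.

1. Licking must remain worthwhile, so randomly mix about 200 sound trials across five bands with 50 silent trials, each lasting eight seconds. Reward every third lick in sound and none in silence.
2. The cost must be small, so use the lowest one-second shock that breaks spout contact, typically 0.25–0.75 mA. Allow two shock-free seconds at the start of silence.
3. Chances to relearn must be few, so punish at most half of silent licks, up to twice per preceding band and ten times per session. Hold these settings from final training onward.
4. Tinnitus may resemble only some bands, so divide silent licks by silent trials separately for each preceding band. Idleness mimics suppression, so discard lick-free runs beginning with a sound trial.
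5. With cost fixed, the upper limit of four stable baseline sessions, about one lick per trial, serves as the cutoff.
6. Early positives are nearly universal after exposure, so require at least one band to exceed it consistently through weeks five to seven.

The argument assumes that shams stay within cutoff, sound licking is unchanged, and positive and negative rats have similar hearing thresholds. Check all three. It also assumes that negatives can still respond, so test them three hours after salicylate (350 mg/kg intraperitoneally), against saline. Silent licking should rise and recover within five days. None of this independently proves tinnitus or fully excludes relearning.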